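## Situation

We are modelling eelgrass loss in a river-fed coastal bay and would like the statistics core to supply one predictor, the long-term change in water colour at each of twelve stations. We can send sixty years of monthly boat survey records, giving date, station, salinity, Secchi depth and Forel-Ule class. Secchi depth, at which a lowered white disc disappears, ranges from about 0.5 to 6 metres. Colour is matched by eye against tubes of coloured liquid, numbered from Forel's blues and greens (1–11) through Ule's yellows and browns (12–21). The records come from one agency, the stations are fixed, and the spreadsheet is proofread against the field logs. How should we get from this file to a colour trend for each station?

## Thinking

Let's start with how a class gets into your spreadsheet. Light leaves the water, someone picks the nearest tube in the kit on board, and the number is copied down. Proofreading covers the copying, and fixed stations cover location. Changing observers and skies probably contribute mostly scatter. The classes are unevenly spaced, but an ordinal model handles that. A visible bottom could tint the water, although wherever the disc disappears above the bed, that should matter little.

That leaves the kit, since an observer can only choose a tube that is there. Your scale has two named parts, and I know that Forel's originally stood alone, with Ule's added for browner water. One agency need not have carried both for sixty years. If it once used only Forel's tubes, brown water would have been logged as 11 or left blank. Acquiring the rest would then look like browning, and the spreadsheet would still match the logs perfectly.

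Would that matter here? A river-fed bay with Secchi depths down to half a metre very probably has water beyond class 11. The false trend would be strongest near the river, where eelgrass may also be suffering most, so it could make a convincing but spurious predictor. This is only a risk, but your file can test it.

I'd plot the classes and blanks by date, especially for visits with low salinity and shallow Secchi depth. A restricted kit should leave a pile-up at 11 with nothing above, followed by higher classes appearing across stations at about the same time. Real browning should spread through 11 and 12 without a hard edge, and early floods should sometimes exceed 11. Any such edge should be dated against the agency's equipment records.

So make that plot before we fit anything. If the full range appears throughout, I'm comfortable supplying each station's slope and uncertainty from an ordinal regression on year and season. If there is a capped period, we should fit the same model with that period's 11s treated as "11 or higher", and report only the full-scale years for stations that mostly sat at the cap.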